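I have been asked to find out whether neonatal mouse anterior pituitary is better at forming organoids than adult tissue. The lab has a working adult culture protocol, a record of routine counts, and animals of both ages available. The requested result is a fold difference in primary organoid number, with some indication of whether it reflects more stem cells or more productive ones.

These counts arise when dissociated cells are set in Matrigel and a few respond to the medium by growing into organoids. Each number therefore depends on the recipe as well as the tissue. Our factor-rich adult recipe suppresses neonatal formation, so using it alone could shrink a difference of tens of times to almost nothing. Growing both ages in a reduced medium too is my priority.

First, I'll make that medium from our supplemented serum-free DMEM/F12 with RSPO1, EGF, SB202190 and cholera toxin at established doses. Neonatal cells need all four. I'll exclude FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide. IL-6 helps prolonged passaging but is unnecessary here.

Second, I'll share each suspension between reduced and complete medium, using 10,000 cells per dome and no fewer than three independent preparations per age. All four conditions get one feeding schedule and are counted before passage.

Third, I'll measure each starting suspension's SOX2-positive fraction. Alongside organoids per cell seeded, I'll calculate organoids ÷ (cells seeded × SOX2-positive fraction). Stem cells are roughly three to four times as frequent in neonates, which should explain only part of their lead.

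Fourth, I'll compare ages within each medium, treating reduced medium as primary, and test the interaction in a two-way model that accounts for shared preparations.

Fifth, I'll confirm that neonatal yield rose and adult yield held, because a shrinking denominator would flatter the neonates. The organoids should stain for SOX2 and lack pituitary hormones.

If the pattern fails, or I add another age, I'll remove each factor in turn and look for rises and falls relative to complete medium. Factors whose removal costs yield then get tested together in every group, in case redundancy fooled me.

The evidence covers one neonatal age in one laboratory and supports the combination better than blaming any single ingredient. I'll present my fold difference as approximate and specific to the medium.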